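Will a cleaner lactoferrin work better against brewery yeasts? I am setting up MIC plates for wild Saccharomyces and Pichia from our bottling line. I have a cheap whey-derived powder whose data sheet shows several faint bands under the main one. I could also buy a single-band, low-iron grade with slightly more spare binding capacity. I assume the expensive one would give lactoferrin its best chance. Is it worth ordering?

Those faint lower bands catch my eye. They may be lactoferrin fragments, some of which inhibit yeasts far better than their parent. A clean, intact grade can need around 16 times the concentration of a fragment-rich powder, even when it carries less iron.

Get a sample before ordering. Examine both by SDS-PAGE at 2 and 100 μg per lane, and follow up with MALDI-TOF. Keep some of each untreated, strip some by dialysis against pH 3 citrate and then water for a day each, and load some with ferric nitrilotriacetate at two irons per protein before dialysing. Recheck protein and iron, then run everything together up to 1,024 μg/ml.

The two stripped samples tell you whether the supplier matters. The three versions of each tell you whether iron matters. Don't dismiss fragments if the powder withstands dialysis but iron inactivates it, since fragments can be retained and iron may hinder peptide release.

The evidence is limited and correlational, and it comes mostly from clinical yeasts in defined media, so repeat the comparison in your beer.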